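Your host strain can hide overexpression rescue

Overexpressing a toxicant's real target can protect one strain and do nothing detectable in another. In budding yeast, extra mitochondrial ferredoxin (Yah1) protects BY4741 from copper but gives no detectable protection in W303. The revealing strain is the defective one: rescue in BY4741 depends on its mutation in the transcription factor Hap1, and restoring HAP1 suppresses it. Yet ferredoxin matters in W303 too, where weakening it causes copper sensitivity. Choosing the host with working Hap1 and dropping candidates that fail to rescue would lose this target. Be alert whenever you rule out a target by overexpression in a single background.

One possible explanation is that the Hap1 defect weakens mitochondria, making attacks on them easier to detect. Alternatively, Hap1 could shift copper tolerance or expression levels out of the assay's useful range.

Not every weakness helps. In BY4741, losing the methionine sulfoxide reductases abolishes rescue, and without SOD2, extra ferredoxin makes cells more sensitive to copper. Keep these antioxidant defenses intact.

Before trusting a negative, compare the candidate with empty vector in both your strain and a second background, such as BY4741, at a dose that moderately slows growth. Also test whether a partial loss-of-function allele makes your strain more sensitive.

A workable setup in BY4741 uses the high-copy Tet-off vector pCM190 without doxycycline, in yeast nitrogen base with 2% glucose. Add enough copper nitrate to slow growth moderately, about 0.6–1.1 mM. Partial loss of function is a workable route in a Hap1-proficient host: look for sensitization at a dose that barely inhibits the matching wild type, about 0.7–1 mM copper for W303. Confirm hits by measuring damage to the protein, because pathway neighbors can also rescue growth.

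Copper rescue in BY4741 extends to the human ferredoxin Fdx2. Protection does not extend to paraquat, where extra Yah1 increases sensitivity. The Hap1 effect is known for Yah1 and copper, and whether a mildly defective host helps with other targets, toxicants or organisms is uncertain, so compare two backgrounds there too. Keep a candidate that fails to rescue on your list until you have tried a second host and a partial loss of function.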